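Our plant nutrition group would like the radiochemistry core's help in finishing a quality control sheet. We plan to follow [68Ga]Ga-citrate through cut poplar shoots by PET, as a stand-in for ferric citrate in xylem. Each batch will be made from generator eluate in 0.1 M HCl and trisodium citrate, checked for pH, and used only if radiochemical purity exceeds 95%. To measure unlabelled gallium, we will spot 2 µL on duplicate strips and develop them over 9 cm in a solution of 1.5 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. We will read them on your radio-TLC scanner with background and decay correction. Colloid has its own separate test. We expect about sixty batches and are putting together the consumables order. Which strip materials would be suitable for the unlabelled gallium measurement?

Your mobile phase works out to about 0.11 M acetate and 0.10 M acetic acid, so its pH should be near 4.7. I expect gallium citrate, being charged and very soluble, to run near the front on either cellulose paper or silica-impregnated glass fibre. That makes Whatman No. 1 and iTLC-SG the natural candidates, but either is suitable only if unlabelled gallium stays behind.

I am much less sure of that. Acetate at about this pH is used in gallium labelling precisely because it binds the metal weakly and slows hydrolysis. Here it is in enormous excess over the gallium, so it could carry unlabelled metal up the strip alongside the citrate complex. Hydrolysis and adsorption may still hold it at the origin, but the balance depends on the surface, and nothing in your sheet shows which wins. If both forms travel together, a failed batch could read above 95%.

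Your other checks would not reveal this. Duplicate strips would agree with each other, and background and decay correction cannot separate overlapping peaks. The colloid test covers insoluble gallium, whereas my concern is the soluble fraction. Even sixty passing batches would say little, since a good preparation and a test that cannot detect failure would give the same trace.

The opposite error is also possible, because silica can pull gallium out of a fairly labile complex and cause streaking that fails a good batch. That gives me a slight preference for paper, although its weaker binding may also let more unlabelled gallium move.

I would therefore buy one small pack each of Whatman No. 1 and iTLC-SG and hold the bulk order for an afternoon's comparison. On each, run your product beside eluate prepared without citrate, brought to the same pH with acetate and spotted promptly, so that colloid does not mimic good retention. Order whichever keeps that blank well clear of the product peak, allowing about 150 strips for duplicates and repeats. If the blank runs with the product on both, the mobile phase needs changing before either material goes on the sheet.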